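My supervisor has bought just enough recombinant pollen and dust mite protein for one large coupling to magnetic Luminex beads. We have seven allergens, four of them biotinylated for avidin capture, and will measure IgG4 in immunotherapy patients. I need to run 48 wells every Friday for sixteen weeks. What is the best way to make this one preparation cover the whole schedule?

Give every Friday its own frozen tubes. Sixteen weeks in a refrigerator is well past the one-month working limit, and your biotinylated allergens are especially liable to wander upward or downward independently of each other.

As soon as blocking ends, transfer each region into PBS at pH 7.4 supplemented with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, without glycerol. Count and dispense 30,000 beads per tube (48 wells × 500 beads × 1.25 for pipetting loss). Twenty tubes per region will cover runs, testing and mishaps. Refrigerate one and move the rest immediately to −80°C, shielded from light.

Experience with freezing comes from viral antigens, and the six-month limit is informal, so verify your allergens. The next day, titrate positive serum in triplicate on thawed and refrigerated beads. Accept overlapping curves with a CV between them generally below 10%. An allergen that fails will need small fresh couplings, so reserve some protein.

Each Friday, thaw and pool one set without refreezing any. Add a newly thawed serum control, and watch each allergen's linear-range signal for trends either way.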